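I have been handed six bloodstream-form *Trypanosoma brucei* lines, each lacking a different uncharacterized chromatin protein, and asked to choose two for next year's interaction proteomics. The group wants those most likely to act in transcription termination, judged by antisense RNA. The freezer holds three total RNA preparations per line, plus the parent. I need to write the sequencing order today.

My default would be rRNA depletion alone, but that could eliminate our best candidate. Depletion recovers 10–100 times more baseline antisense than poly(A) selection, which probably explains why it misses the local peaks caused by base J loss. Switching entirely to poly(A) would instead miss the broad, roughly twofold rise typical of H4v loss. These proteins could behave either way.

So I will split all 21 samples into stranded oligo(dT) libraries and stranded, random-primed, depleted libraries, making 42. If available, J-null and H4v knockout RNA will serve as their respective positive controls.

I will count each strand in 5 kb windows every 1 kb, scale to reads per million mapped, and divide mutant by parent within each preparation. Scaling to total antisense would erase a uniform rise. After checking that sense coverage is stable, I will score termination-site peaks and unit-wide increases separately.

A reproducible change in either preparation keeps a protein on my shortlist. Calling that change readthrough will take nascent RNA measurements.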